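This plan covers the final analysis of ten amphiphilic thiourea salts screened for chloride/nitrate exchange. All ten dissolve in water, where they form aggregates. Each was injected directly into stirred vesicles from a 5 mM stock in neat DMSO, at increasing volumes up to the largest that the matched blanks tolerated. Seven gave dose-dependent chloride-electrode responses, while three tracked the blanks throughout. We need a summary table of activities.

Flat traces warrant a solvent retest when self-associating compounds were delivered from water, which can conceal transport. These were already delivered from DMSO, so the standard analysis applies.

We will subtract blanks, fit the seven responders' 270-second efflux to the Hill equation and tabulate doses giving 50% efflux. The other three will be entered as inactive over the tested range. The caption will specify 5 mM DMSO stocks and note that solvent effects vary between laboratories, so anyone needing aqueous delivery should check it in their own assay.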